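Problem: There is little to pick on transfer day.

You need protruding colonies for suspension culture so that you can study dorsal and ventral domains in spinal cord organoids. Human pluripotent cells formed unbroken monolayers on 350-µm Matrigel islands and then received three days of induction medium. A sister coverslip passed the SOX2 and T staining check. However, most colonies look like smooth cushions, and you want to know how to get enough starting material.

Likely cause: The islands were already full when induction started, which mostly yields domes. The staining check misses this because domes usually develop a SOX2-positive center and T-positive edge as well.

Confirmation: Examine confocal side views. A dome curves across the entire colony, whereas a protrusion stands on a flat base. Check any starting images for exposed matrix.

Remedy: Set up a new batch with fewer cells, seeded as aggregates. Feed the following morning and look again that afternoon. Induce when most islands are half covered or somewhat more, with gaps remaining. Use 10 µM SB431542 and 3 µM CHIR99021 in fresh medium on each of three days. Select colonies by shape, free them gently without enzymes, and keep them singly in low-attachment wells with 20 ng/mL bFGF for six days.

Caution: The ideal coverage is uncertain, so try about 50%, 70% and 90% against full islands with your line. Domes have not been shown to be incapable of forming organoids. If you carry the present batch forward, label and analyze it separately.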